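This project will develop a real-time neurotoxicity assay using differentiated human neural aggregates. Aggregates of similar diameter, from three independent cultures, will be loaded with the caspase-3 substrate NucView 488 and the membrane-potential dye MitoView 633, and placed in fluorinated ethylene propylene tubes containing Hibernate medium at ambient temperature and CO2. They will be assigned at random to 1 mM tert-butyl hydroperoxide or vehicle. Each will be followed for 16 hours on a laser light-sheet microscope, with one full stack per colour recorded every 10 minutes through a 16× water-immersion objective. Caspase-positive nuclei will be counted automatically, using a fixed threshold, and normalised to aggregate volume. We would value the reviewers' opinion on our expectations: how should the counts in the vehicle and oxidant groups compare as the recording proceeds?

Your schedule gives about 96 stacks per colour, so I would first consider whether illuminating dye-loaded cells could itself cause apoptosis. To obscure the comparison, it would have to kill at a rate approaching that of 1 mM tert-butyl hydroperoxide, which is a severe insult. A light sheet exposes each plane only briefly, with ten minutes between stacks, and NucView is largely dark until cleaved. At ordinary laser powers, damage should be small, and the vehicle group receives the same exposure. A vehicle aggregate imaged only at the beginning and end would measure it.

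Ambient conditions could also stress the controls or slow apoptosis. Hibernate is designed to maintain neural cells without added CO2, however, and room temperature should delay caspase activation without preventing it. Some oxidant-treated cells may die by necrosis and escape counting, but that is unlikely to remove the difference.

I would expect similar low counts initially, including some already apoptotic cells. Vehicle counts should stay flat or creep upwards, while oxidant counts should rise clearly above them over several hours, probably starting near the aggregate surface and possibly levelling off late. MitoView fluorescence should fall in the oxidant group before or alongside that rise.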